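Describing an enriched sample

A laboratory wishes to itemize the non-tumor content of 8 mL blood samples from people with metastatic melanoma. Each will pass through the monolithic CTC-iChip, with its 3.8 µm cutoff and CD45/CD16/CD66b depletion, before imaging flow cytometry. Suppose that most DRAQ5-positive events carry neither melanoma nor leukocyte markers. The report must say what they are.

Add concanavalin A and score bare nuclei first. Within the DRAQ5-positive, tumor-marker-negative gate, they are the events that bind this lectin and lack CD45/CD16, glycophorin A and CD41. In this preparation they make up roughly half of the nucleated background, exceeding leukocytes and far exceeding erythroblasts. Because DRAQ5 stains nuclei with or without cytoplasm, identification by exclusion mislabels them as erythroblasts or marker-negative tumor cells. Give bare nuclei their own row in the report, and reserve the erythroblast row for events with glycophorin A and none of the other three stains.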